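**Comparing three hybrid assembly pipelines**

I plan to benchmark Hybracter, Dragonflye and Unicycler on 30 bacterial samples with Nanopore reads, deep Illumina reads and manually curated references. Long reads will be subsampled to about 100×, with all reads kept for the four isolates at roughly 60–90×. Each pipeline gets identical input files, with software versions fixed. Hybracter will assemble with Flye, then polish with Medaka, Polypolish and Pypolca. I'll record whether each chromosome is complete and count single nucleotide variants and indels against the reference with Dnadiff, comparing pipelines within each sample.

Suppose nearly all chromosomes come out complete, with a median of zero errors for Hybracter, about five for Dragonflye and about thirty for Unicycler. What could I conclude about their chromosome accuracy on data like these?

If this ranking turned out to be wrong despite identical inputs and fixed versions, where would I look? My first thought is long-read depth, since a chromosome can close while still carrying consensus errors, and four isolates fall below 100×. To explain the result, though, depth would have to penalise the pipelines very differently across much of the panel. At 60–90×, Nanopore consensus is already well into diminishing returns, and the remaining errors are mostly systematic ones that deep Illumina data can correct. Each pipeline also sees the same reads within a sample, and four isolates out of thirty have little leverage on a median. I would mark them in the results, but I don't expect them to change the order.

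Next I'd consider the references, because Dnadiff measures disagreement with them and cannot see an error that an assembly shares. If curation used the same reads and similar polishers, Hybracter could be slightly flattered. That might turn a true count of one or two into zero. Reversing the ranking would require several shared errors per genome that Dragonflye gets right, or dozens for Unicycler, which is unlikely after manual curation. The order also makes mechanistic sense. Unicycler builds on a short-read graph, where repeat copies can be blurred together, whereas long-read-first assembly resolves those copies before polishing.

Provided the within-sample differences follow the medians, I would conclude that all three pipelines usually complete the chromosome, and that Hybracter is the most accurate, followed by Dragonflye and then Unicycler. Hybracter typically matches the curated reference with no detected substitutions or small indels. The others are still very accurate, at roughly one and six errors per megabase for a 5 Mb chromosome. That conclusion holds for these versions and settings on similar bacteria with about 60–100× Nanopore coverage and deep Illumina reads.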